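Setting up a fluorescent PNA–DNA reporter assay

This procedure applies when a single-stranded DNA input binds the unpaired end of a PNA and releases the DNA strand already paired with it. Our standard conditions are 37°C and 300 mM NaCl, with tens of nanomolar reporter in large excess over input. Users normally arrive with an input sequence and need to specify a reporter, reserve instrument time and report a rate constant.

1. Specify ten toehold bases. The six-base plateau of all-DNA reactions is absent here, and each omitted base costs up to about twofold. Gains beyond ten are untested.
2. Avoid purine-rich or self-complementary PNA, because it can aggregate or fold.
3. Make the displaced strand from natural D-DNA unless nuclease resistance is essential, because natural inputs displace L-DNA more slowly.
4. Plan for k between 3 × 10⁴ and 10⁵ M⁻¹s⁻¹. Assuming the all-DNA value of 10⁶ would end the run far too early.
5. Calculate the time to 90% signal as 2.3/(kR), where R is reporter concentration. At 75 nM, this spans about 5 to 17 minutes. More reporter is faster but raises background.
6. Read pure input every 15–30 seconds for at least an hour. Measure a fully reacted control too, since a slow rise can resemble a plateau.
7. Fit a single exponential and calculate k = k_obs/R. Check that doubling R doubles k_obs.
8. Reset the window from your own k, because the planning values come from one sequence family under one set of conditions.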